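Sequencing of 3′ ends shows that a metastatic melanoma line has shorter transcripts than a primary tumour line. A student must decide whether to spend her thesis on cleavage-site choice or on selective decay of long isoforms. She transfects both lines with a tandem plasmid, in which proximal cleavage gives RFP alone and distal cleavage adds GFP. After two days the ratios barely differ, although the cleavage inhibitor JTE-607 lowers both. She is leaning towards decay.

**1. Do these data justify dropping cleavage-site choice?**

They do not. A transiently transfected reporter can give similar readings in lines that process their own genes differently. The drug response shows that the construct detects inhibition within a line, which does not validate a comparison between lines.

**2. What should she do before choosing?**

She should move the same reporter into the genome using piggyBac, under doxycycline control. She needs three independent pools per line, plus matching pools lacking the proximal site. After roughly two weeks of selection to clear free plasmid, she induces for about 48 hours. Each pool's score is its median log2(RFP/GFP) in RFP-positive cells minus that line's control value.

**3. How should the outcome guide her thesis?**

A higher score in the metastatic line would agree with her sequencing and support studying site choice. Another tie would make decay worth testing directly, without proving it. Integration has been examined in few settings, so she should measure isoform half-lives before committing to decay.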